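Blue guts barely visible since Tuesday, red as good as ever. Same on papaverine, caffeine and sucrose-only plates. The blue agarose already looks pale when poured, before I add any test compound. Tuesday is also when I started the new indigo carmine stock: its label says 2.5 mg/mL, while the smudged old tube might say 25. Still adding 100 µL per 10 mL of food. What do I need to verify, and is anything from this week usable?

Your new stock is very probably ten times too dilute. At 100 µL per 10 mL, 2.5 mg/mL gives 0.025 mg/mL, whereas 25 mg/mL gives 0.25 mg/mL, within the usual working range. Pale agarose before any additions clears the test compounds as the cause.

1. Check your notebook for the mass and volume used for each stock.
2. If any old stock remains, dilute both 1:1,000 in water and read at 610 nm, or compare 1:100 dilutions by eye. Mix well first, since indigo carmine only dissolves to about 10 mg/mL and the old tube may contain sediment.
3. If your records show identical recipes, suspect fading. Make fresh stock, protect it from light, and add it once the agarose cools to about 55°C.
4. Run sucrose-only plates at 0.25 mg/mL blue against your usual red, looking for clear guts and an index near zero. Your current stock will work at 1 mL per 10 mL final volume, replacing some water.

I would repeat all preference measurements since Tuesday. Blue feeders will have been scored as empty and mixed feeders as red, exaggerating avoidance of whatever was blue, and subtracting controls won't reliably correct that. This week's red guts still show that flies ate the red food. Earlier runs stand, except any with papaverine in blue. It can make indigo carmine less visible over time, so keep it in the red food.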